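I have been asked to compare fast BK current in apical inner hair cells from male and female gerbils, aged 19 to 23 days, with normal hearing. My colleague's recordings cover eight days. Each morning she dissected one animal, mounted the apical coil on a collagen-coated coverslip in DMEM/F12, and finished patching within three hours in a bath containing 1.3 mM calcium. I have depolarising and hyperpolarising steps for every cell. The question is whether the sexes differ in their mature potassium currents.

The usual approach is to read the currents as those the cell had in the animal, and its flaw appears when explants spend days in ordinary medium. Millimolar calcium closes most resting transducer channels, removing a depolarising current that maintains maturity. Fast BK current is gone by about day 5, and the immature inward rectifier I_K1 returns, reaching roughly 100 pA by day 8, although these figures rest on few cells. For a long culture I would buffer free calcium to about 40 µM to preserve more BK current.

Here, though, the eight days describe my colleague's calendar. Every coil came from a hearing animal that morning and was finished within three hours. A regression that takes days has had no time to develop, so I can analyse these as ordinary acute recordings.

1. I will apply the same seal and series resistance criteria to both sexes. I will avoid fitting leak at very negative voltages, where real channel current could be subtracted.
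2. I will measure fast BK current near −25 mV, 0.7–1 ms after the step from −84 mV, before the slow current contributes much. I expect nanoamperes.
3. I will subtract that early current from the steady current at about 160 ms, at the same voltage, to obtain the delayed rectifier I_K.
4. I will measure the KCNQ4 current, I_K,n, as the peak minus the steady deactivating inward current at −124 mV.
5. I will look over the hyperpolarising steps from −64 mV, expecting the deactivation typical of I_K,n. I_K1 would activate instead.
6. I will average the cells within each animal and compare the sexes, reporting confidence intervals and checking that ages are balanced.

I need no calcium buffer or extra culture controls. The amplitudes can be reported as mature currents.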